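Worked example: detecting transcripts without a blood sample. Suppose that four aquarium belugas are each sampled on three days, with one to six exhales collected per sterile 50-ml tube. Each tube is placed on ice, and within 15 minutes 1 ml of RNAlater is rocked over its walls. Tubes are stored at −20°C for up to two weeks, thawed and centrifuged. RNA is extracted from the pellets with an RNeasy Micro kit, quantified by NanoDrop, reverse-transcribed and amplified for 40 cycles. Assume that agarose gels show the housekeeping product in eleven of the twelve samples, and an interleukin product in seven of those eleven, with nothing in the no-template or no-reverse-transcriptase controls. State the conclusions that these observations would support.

Let's imagine that our conclusion turned out wrong despite clean controls, and trace how. The no-template control covers contaminated PCR reagents, and the no-reverse-transcriptase control covers genomic DNA. We therefore have RNA-dependent products, but neither control tells us whose RNA entered the tube.

Could it have come from a handler, food fish or pool water? Foreign RNA would have to survive, match our primers and turn up in nearly every tube. That is conceivable for a conserved housekeeping gene, but much less so for an interleukin in seven samples. A forceful exhale delivers airway mucus and cells straight into a sterile tube, making the whale by far the likeliest source. Sequencing representative products and extracting a pool-water blank would check this.

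The other blind spot is how much RNA reaches the reaction. We collect anywhere from one to six exhales, and cells can pellet poorly in dense RNAlater. Eleven housekeeping positives show that recovery generally worked, but an abundant transcript can survive losses that push a rare one below detection. Near that limit, a severalfold difference in input is enough, and our sampling could easily produce it. NanoDrop readings are unreliable at low concentrations, so they offer little correction. This limits what we can say about negatives without undermining the positives.

We can conclude that beluga blow, collected and stored this way, usually yields amplifiable RNA, here in eleven of twelve samples, and that an immune transcript can be detected without drawing blood, here in seven of those eleven. The housekeeping-negative sample is uninformative, and we record the other four as having no detectable interleukin product, which need not mean no expression. These 40-cycle endpoint gels establish feasibility in four animals, but they don't measure expression levels, diagnose inflammation or show that blow mirrors blood.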